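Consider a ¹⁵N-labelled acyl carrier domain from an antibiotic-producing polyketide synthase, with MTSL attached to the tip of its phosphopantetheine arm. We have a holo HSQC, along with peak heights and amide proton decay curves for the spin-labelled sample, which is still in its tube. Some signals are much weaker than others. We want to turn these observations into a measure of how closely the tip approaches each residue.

A quick comparison with the analogue ATSL could overestimate the distances. To see why, write a peak's height as I ∝ p·exp(−R₂t)/R₂, where p is the contributing population and t is the transfer time. The radical adds Γ₂, proportional to the average of r⁻⁶, so

I(para)/I(ref) = [p(para)/p(ref)] × R₂exp(−Γ₂t)/(R₂ + Γ₂).

The populations cancel only when both samples occupy the same states. ATSL can restrict a flexible arm to two slowly exchanging states of identical mass, splitting the most strongly affected peaks. Then p(ref) is near one half, the ratio roughly doubles, and Γ₂ appears too small.

We therefore need the smallest possible chemical change, which is the single hydrogen atom gained when MTSL is reduced. After completing the paramagnetic measurements, treat that sample with fivefold excess ascorbic acid for two hours at 25 °C. Verify the pH and complete signal recovery, remeasure, and take Γ₂ = R₂(paramagnetic) − R₂(reduced).

How often analogues cause splitting is unknown, so test the cancellation yourself: each holo peak should have exactly one counterpart in the reference.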